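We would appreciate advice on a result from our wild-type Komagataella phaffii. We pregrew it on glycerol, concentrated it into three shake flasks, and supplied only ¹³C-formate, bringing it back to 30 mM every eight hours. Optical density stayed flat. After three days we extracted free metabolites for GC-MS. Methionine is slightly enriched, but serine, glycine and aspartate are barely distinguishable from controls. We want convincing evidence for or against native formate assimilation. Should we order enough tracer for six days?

Spend the tracer on a one-day repeat. Your serine, glycine and aspartate may have gained label and lost it again. Formate is such a poor fuel that resting cells probably starve even when refed, leaving unlabelled cell material to replenish those pools. Methionine can stay enriched after the rest decline.

Make 24 hours the principal harvest, with unlabelled-formate flasks alongside. Before each addition, measure what remains, subtract it from the previous post-feed concentration, and divide by eight hours and the optical density. Bring the harvest forward if that number falls steeply. Since the best time is only roughly known, take small samples at 2 and 72 hours too. They will show where label enters and how much you lose by waiting.

Correct the areas for natural isotopes other than the metabolite's own carbons, then convert them to fractions. Keep fragments whose controls agree with theory within 5%, and require an M+0 decrease larger than both that error and the variation between flasks. Label in serine or methionine fragments lacking the carboxyl carbon is your strongest evidence, because refixed ¹³CO₂ can explain carboxyl-only label.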